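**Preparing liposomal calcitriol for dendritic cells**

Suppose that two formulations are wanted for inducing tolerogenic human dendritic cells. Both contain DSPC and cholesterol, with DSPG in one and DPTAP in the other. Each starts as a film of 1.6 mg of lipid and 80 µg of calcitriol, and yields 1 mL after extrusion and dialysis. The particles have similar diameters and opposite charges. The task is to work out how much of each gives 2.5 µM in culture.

Neither preparation is likely to reach this dose at a practical volume. Regardless of charge, DSPC membranes containing cholesterol retain roughly 2% of the calcitriol. Substituting unsaturated DOPC raises retention to roughly 60% while scarcely altering diameter or zeta potential, so those measurements cannot establish loading.

Estimate the stock as follows:

Concentration (µM) = 2.4 × input (µg) × fraction retained / final volume (mL).

Complete loading would imply 192 µM. The realistic DSPC value is about 4 µM, so stock would occupy nearly two thirds of the culture. DOPC should provide about 115 µM and occupy about 2%. Remake both formulations with DOPC unless rigidity is essential.

These retention values have not been widely confirmed and may vary with composition and purification. Quantify drug and lipid by reversed-phase chromatography before extrusion and after dialysis, allowing for volume changes. Drug recovery far below lipid recovery indicates poor loading. Dose every batch by its assayed content, alongside free calcitriol and empty vesicles at equal lipid concentration.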